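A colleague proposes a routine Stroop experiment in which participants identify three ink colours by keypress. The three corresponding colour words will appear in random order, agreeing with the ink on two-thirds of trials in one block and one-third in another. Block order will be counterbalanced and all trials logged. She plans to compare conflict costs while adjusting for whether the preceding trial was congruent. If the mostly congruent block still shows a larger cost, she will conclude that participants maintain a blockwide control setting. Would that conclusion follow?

Data like these arise from a few words recurring many times, so each word arrives with a history. Responses are faster when it requires the same key as last time. With k colours and congruent proportion p, that match has probability p on congruent trials and (1 − p)/(k − 1) on incongruent ones. The gap is one half in her mostly congruent block and zero in the other. Half of any matching benefit therefore appears as a block difference in conflict cost.

Her adjustment misses much of this. In first blocks of the three-colour keypress task, previous-trial congruency accounts for only about half the effect, while adjusting for the last-occurrence match removes it. Because the outcome varies among laboratories, she should make the comparison herself.

1. In the unfiltered log, locate each word's latest earlier appearance within participant and block, at any distance. Set `match` to +0.5 if it required the current response and −0.5 if not.
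2. Remove first appearances and trials with an error on the current trial, the preceding trial or that earlier appearance.
3. If block order alters the effect, consider analysing first blocks alone, at the cost of half the data.
4. Fit multilevel response-time models containing `congruency * block_type` to the same trials, one with `match` and one without.
5. Add previous-trial response repetition and separate match terms for lags of 1, 2, and 3 or more, so that immediate repeats cannot inflate a single pooled term.

An interaction that remains near zero with a tight interval means recent word history can account for the effect, without identifying a mechanism. A partial remainder should be reported and followed up with diagnostic words, equally often congruent in both blocks, to separate control from learned pairings. If the estimate barely moves, she should show both models and keep the unadjusted one. My recommendation is to approve the experiment with this analysis in place of hers.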